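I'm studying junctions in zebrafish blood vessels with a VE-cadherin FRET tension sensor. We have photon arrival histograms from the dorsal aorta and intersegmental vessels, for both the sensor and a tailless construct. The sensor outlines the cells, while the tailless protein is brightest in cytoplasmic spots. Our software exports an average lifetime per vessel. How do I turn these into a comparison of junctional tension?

Those cytoplasmic spots mean that your control sits in a different environment from your sensor, so subtracting it would confuse location with load. Segment junctions only. If too little tailless protein remains there, it cannot be your baseline.

Replace the exported averages too, since they probably include rapidly decaying tissue autofluorescence. Estimate that component from a two-exponential fit to the entire field, including the instrument response. Hold both fixed when fitting junctions, and report the slower lifetime.

Next, ask whether junctional tailless protein reads the same in both vessel types. A shift shared with the sensor suggests an artefact. Expect the means to run from tailless (shortest, most FRET) through sensor to donor-only, which you should add. That is the usual order, although limited evidence from mouse nuclear envelope sensors shows that control and sensor can swap places.

Finally, compare a Rho-kinase inhibitor with vehicle. Accept a junctional, regionally stable control only if it reads below the sensor and relaxation draws the sensor towards it, even partway. Once force dependence is established, compare the sensor between vessels, counting each fish once.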